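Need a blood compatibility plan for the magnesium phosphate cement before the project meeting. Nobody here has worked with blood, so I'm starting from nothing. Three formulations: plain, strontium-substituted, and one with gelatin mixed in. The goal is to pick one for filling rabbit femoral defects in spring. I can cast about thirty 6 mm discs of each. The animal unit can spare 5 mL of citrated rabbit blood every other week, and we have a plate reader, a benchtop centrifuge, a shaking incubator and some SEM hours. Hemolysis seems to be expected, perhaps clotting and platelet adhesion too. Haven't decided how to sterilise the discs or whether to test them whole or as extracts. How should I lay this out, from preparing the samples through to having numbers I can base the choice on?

Test hemolysis first, on both discs and extracts, and treat clotting and platelets as secondary for a bone filler.

Cast discs 2 mm thick, cure them identically, and gamma sterilise at 25 kGy if available. UV on both faces will do for screening but not implantation. Avoid autoclaving, which alters the cement and gelatin. Per formulation, allow twelve discs for hemolysis, six for extracts, six for clotting, three for SEM and three spare.

Use blood within four hours, ideally from three rabbits:

- For hemolysis, use three draws and dilute 4 parts blood with 5 parts saline. Add 20 µL per mL of sterile PBS holding a disc, or of extract (3 cm²/mL, 24 hours, 37 °C). Incubate at 37 °C for an hour, with separate disc tubes for 24 hours (two discs per time per draw). The cement keeps exchanging ions, so formulations that look alike early may differ later. Spin at 800 g for 15 minutes and read at 540 nm. Include PBS, water and blood-free blanks for each time, and record pH.
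- For clotting, recalcify blood with a tenth volume of 0.1 M calcium chloride and put 50 µL on each disc. Add 2 mL water after 10 minutes. Paler liquid means more clotting.
- For platelets, spin blood at 150 g for 15 minutes, incubate discs in the plasma for an hour, then rinse, fix in 2.5% glutaraldehyde and dehydrate for SEM.

Percent hemolysis is 100 × (sample − PBS)/(water − PBS). At one hour, under 2% is good and over 5% fails. Report both times and compare formulations at 24 hours. Closed tubes probably exaggerate damage, so late lysis needs follow-up but does not prove harm in rabbits. Practise on spare discs first. If all pass and stay similar at 24 hours, choose on setting time, strength and cytotoxicity.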